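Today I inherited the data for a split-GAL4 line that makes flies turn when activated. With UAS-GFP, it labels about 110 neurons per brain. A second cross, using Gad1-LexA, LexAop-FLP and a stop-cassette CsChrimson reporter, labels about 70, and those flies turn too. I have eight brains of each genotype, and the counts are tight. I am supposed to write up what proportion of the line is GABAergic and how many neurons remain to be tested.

It is tempting to write 64% and 40 remaining, but both figures require the 70 to lie within the 110. Nothing I have shows that. The genotypes and reporters differ, and the intersection could reproducibly label neurons that UAS-GFP does not. Transmitter intersections can add up to nearly double their parent. Evidence on how common that is remains thin, and the cause is unsettled, so I cannot borrow a correction factor.

My priority is to stain the parent genotype for GABA. For each brain, I will divide the cells positive for both GFP and GABA by all GFP cells. That gives the proportion directly, and the GFP cells without GABA give a valid non-GABAergic count. If we want the other classes, I will use in situ hybridisation, since ChAT and VGlut antibodies mark cell bodies poorly.

I also need to understand what we activated.

1. I will count the parent and the Gad1, ChAT and VGlut intersections under matched conditions.
2. I will total the three intersections. If they exceed the parent by more than counting error, I have overlap, outside cells or both. A total near 110 would not settle it, because omissions can balance additions.
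3. I will stain all three for GABA, checking purity in the Gad1 intersection and overlap in the others. If exclusive classes still outnumber the parent, I will suspect outside labelling. Even a perfectly pure intersection could include outside cells.
4. I will compare soma positions, projections and brightness, and look for leak in flies lacking FLP or one hemidriver.

For now, I will list the two counts separately with genotype, spread and sample size, giving no percentage or remainder. I will say that activating the Gad1 intersection causes turning, and that neurons outside the counted parent pattern could contribute.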